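Dear colleague,

A parasitologist would naturally expect worms living beneath a deer's skin to come away with the hide. Nodules of one Onchocerca species do, but those of another mostly stay on the carcass, so even a meticulous search of hides undercounts it.

Brain imagers meet something similar when they delete corrupted frames. Average head motion in the remaining frames can look harmless while connectivity estimates still depend on how much was deleted. In both cases, inspecting what was kept gives false comfort about what went. Now to your project.

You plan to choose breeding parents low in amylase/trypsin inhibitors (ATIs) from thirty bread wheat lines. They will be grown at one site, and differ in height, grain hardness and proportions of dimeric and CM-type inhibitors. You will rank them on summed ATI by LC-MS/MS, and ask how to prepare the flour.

Your extract is the hide, and bulk protein yield is the comforting average. Hot propanol/Tris/DTT with acetone precipitation captures nearly all the protein, but can recover less ATI than ammonium bicarbonate, possibly through poorer solubilisation. Dimeric 0.19 and 0.53 can suffer while CM2, CM16 and CM17 change little, so a dimer-rich line could be chosen undeservedly.

I would extract 50 mg twice in 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, allowing 30 minutes each at room temperature, and dry the pooled supernatants. Not every laboratory sees this advantage, so compare both preparations on replicates of contrasting lines, inhibitor by inhibitor, before ranking anything.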